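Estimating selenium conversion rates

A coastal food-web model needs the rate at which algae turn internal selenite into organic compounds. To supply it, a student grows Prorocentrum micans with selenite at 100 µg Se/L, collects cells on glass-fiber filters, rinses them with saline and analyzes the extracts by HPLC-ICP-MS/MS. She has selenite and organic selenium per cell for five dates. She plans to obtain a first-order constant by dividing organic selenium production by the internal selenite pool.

The constant is only as good as its denominator. Saline dilutes trapped medium but can leave selenite bound to cell surfaces, and filters can add further carryover. If half the measured pool is external, the constant comes out at half its true value.

Harvest afresh by centrifugation and include phosphate in every wash, since it probably competes with selenite for surface sites.

1. Chill 0.6 M NaCl containing 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5. Omit calcium and magnesium.
2. Pellet the culture at 5,700 × g for 20 minutes at 4 °C.
3. Wash three times, resuspending and spinning cold at 3,800 × g for 10 minutes.
4. Freeze immediately in liquid nitrogen.

Evidence covers few species, so first compare one, two and three washes of a pooled culture, with and without phosphate. Judge by the extracts, because bound selenite may never enter a rinse. Selenite per cell should level off while organic peaks hold steady. Calculate the constant from that plateau, stating that this wash-resistant pool is only presumed to be internal.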